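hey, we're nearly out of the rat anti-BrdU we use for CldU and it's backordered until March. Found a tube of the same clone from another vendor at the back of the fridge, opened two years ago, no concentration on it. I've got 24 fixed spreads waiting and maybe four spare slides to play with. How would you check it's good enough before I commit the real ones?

Compare it directly with your remaining antibody. It has a good chance of working, unless it's cloudy.

1. Spin it for 5 minutes at top speed and use the supernatant.
2. Stain one spare with your current antibody and two with the old tube, at your usual dilution and four times stronger. Include the normal IdU staining.
3. Image at identical exposures. Look for continuous CldU tracks, clear color junctions, similar lengths and no extra signal on IdU tracks. Dimmer is fine if the ends are clear.
4. Use the fourth slide to refine the dilution, or try overnight at 4°C if it's weak.

If it passes, check there's enough for all 24 and stain them together. Otherwise, keep them at -20°C and order the clone (probably BU1/75) elsewhere.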